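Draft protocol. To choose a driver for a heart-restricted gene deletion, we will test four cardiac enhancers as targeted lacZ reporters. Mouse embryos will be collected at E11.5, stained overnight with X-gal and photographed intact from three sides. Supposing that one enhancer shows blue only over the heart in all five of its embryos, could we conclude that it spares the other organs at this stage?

Comments. The choice rests on an absence of colour, judged from outside, in organs that are not equally easy to see. A signal on a dark background tends to go unnoticed, and one next to an expected signal tends to be counted as part of it. Every replicate shares these handicaps.

At E11.5 the organ at risk is the liver. Its staining can be missed even in embryos that look unambiguous, probably because it is coloured by blood and sits directly beneath the heart. You could therefore choose a "heart-only" driver that also deletes your gene in liver cells, including blood precursors. The photographs would support heart activity, but the liver needs sections before you call it inactive.

1. Take stained embryos for every heart-positive candidate, plus a nontransgenic control.
2. Embed through graded ethanol and paraffin:alcohol mixtures. Omit xylene, which can dissolve the blue product.
3. Cut 5 µm sections through heart and liver, and view them without counterstain.
4. Look for blue within liver cells on at least two sections. Reject the candidate as heart-restricted if two independent embryos show it.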